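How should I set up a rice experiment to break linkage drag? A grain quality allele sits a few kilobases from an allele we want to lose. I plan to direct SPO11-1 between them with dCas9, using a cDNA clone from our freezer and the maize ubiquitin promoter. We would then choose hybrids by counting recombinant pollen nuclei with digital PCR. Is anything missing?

**Best answer:** Use the genomic SPO11-1 sequence, introns included. In rice, the cDNA fusion can fail to restore mutant fertility, so don't expect extra crossovers from it. Confirm that your fusion rescues seed set in homozygous spo11-1 nulls against dCas9-only controls.

Also type mixed pollen from both parents alongside your test and wild-type hybrids. Its recombinants are all false and can rival the real ones. Using recombinants per genotyped nucleus, calculate (test − mixture)/(wild type − mixture), since uncorrected ratios shrink toward one.

Evidence for stimulation is thin and mixed, so retest heterozygous progeny.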